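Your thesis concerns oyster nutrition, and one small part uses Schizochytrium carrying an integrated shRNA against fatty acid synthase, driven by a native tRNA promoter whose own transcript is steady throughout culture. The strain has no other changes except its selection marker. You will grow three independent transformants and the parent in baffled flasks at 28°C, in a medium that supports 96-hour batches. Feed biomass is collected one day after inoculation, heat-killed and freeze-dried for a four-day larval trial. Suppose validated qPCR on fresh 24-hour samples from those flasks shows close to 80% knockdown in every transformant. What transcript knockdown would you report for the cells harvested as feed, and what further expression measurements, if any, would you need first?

The cells you care about go from inoculum to a day of growth, then through collection, heating and drying, and finally into the larval tanks. Your qPCR samples come from the same flasks at 24 hours, so they represent the population that becomes feed at the moment you collect it.

Knockdown could weaken later in a batch, as nitrogen runs down and fatty acid synthase expression changes with lipid accumulation. A steady tRNA transcript would not rule that out, since it says nothing about the target or hairpin processing. But although the medium supports 96 hours, your feed cells never reach that age. A later time point would describe material the larvae never eat.

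Collection could lose some buoyant, lipid-rich cells with the supernatant. To shift the result appreciably, those cells would have to be both numerous and different in knockdown, and nothing suggests that in these young clonal cultures. An insertion-site effect is also an unlikely explanation when three independent transformants agree, and the validated assay covers the usual concerns about efficiency and normalisation.

Heat-killing then ends regulated transcription and silencing. RNA may degrade during heating, drying or immersion, so measuring it in the powder would mix degradation with the expression you want to describe. Dead cells cannot restore the transcript during the four-day trial, either. What reaches the larvae is the composition built up before harvest, and your claim concerns the transcript level at that point.

Report approximately 80% knockdown of fatty acid synthase transcript relative to the parent at the 24-hour harvest, giving each transformant's measured value and uncertainty. You need no further expression measurements. I am confident in this because you sampled the feed cultures at the age they were harvested.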